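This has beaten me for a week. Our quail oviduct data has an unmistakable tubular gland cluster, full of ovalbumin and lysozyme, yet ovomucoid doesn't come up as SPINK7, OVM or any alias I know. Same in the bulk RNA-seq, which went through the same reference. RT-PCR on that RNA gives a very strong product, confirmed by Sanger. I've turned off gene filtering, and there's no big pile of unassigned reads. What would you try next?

My best bet is that the reads are being counted under another name, since such an abundant transcript would otherwise leave many unassigned. BLAST your Sanger sequence against the exact genome you used, then view that locus in IGV with the GTF and bulk BAM. That should distinguish three possibilities:

1. The gene has an anonymous LOC or Ensembl ID, or another gene's valid symbol, which no alias search will find. You'll see a sensible model covering the reads, and you only need to relabel it before any orthologue conversion or pathway analysis.

2. It has been fused with a neighbour. Ovomucoid lies among related Kazal inhibitor genes, including ovoinhibitor (SPINK5 or OIH), and even one bridging transcript can put both under the same gene_id. Split the model in the GTF, rebuild the reference and recount both datasets.

3. The locus is missing or broken in the assembly, giving no full match. This is less likely, but check unmapped reads, which some summaries omit. Try another assembly, or add the full quail ovomucoid cDNA as an extra contig with its own GTF entry.

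For a five-minute shortcut, list the gland cluster's top 20 genes by raw counts. Ovomucoid is probably near ovalbumin in that list, as an unnamed entry, a surprisingly abundant SPINK or a name that makes no sense in oviduct. Align the candidate's protein from your reference with known ovomucoid, expecting about 210 residues and three Kazal domains. If it proves to be a fusion, distrust the neighbour's existing counts too.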